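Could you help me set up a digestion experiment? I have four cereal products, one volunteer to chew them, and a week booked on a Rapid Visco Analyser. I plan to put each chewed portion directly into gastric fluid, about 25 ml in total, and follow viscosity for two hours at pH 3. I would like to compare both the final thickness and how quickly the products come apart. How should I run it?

A chewed bolus is cohesive, and it needs something stationary to break against. The smooth cup offers little, so your readings could reflect a lump being towed through thin fluid.

Modify the cup first, leaving the standard paddle whole. Secure three 1 × 1 × 50 mm plastic ribs vertically to the wall, a third of a turn apart. These baffles close the gap to around 1 mm. Experience with them is limited, so test for jamming, detachment in warm acid and food clinging to the paddle.

Throw away your volunteer's first three mouthfuls and measure bolus dry matter for every product. Weigh out 3.1 g divided by the dry fraction, add water to 25% solids, and dilute 1:1 with acidified gastric fluid containing pepsin. Use 37 °C and 120 rpm, log each second, and randomise three replicates per product.

Use the closing baseline as a comparative viscosity. Expect sharp peaks too, probably from briefly trapped fragments, and record when they end. That may take roughly twenty to ninety minutes, and suggests which products disintegrate faster. Verify breakdown by wet-sieving the neutralised digests the same day.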